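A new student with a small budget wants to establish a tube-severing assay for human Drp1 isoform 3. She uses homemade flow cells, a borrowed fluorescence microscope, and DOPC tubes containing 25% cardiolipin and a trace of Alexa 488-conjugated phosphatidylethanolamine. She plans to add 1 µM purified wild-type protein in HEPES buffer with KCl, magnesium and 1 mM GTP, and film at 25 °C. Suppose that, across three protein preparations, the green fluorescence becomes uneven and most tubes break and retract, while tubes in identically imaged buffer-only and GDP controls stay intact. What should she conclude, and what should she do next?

Breakage followed by retraction is good evidence that a tube has been cut. Uneven fluorescence alone would be ambiguous, since a protein coat could constrict the tube, exclude the labelled lipid or quench it, but none of those effects produces two ends that pull apart.

Several components could damage tubes independently of Drp1. Magnesium binds cardiolipin and can change its packing, while flow through a homemade cell can stretch or tear membranes. Both are present in the controls, which survive. The GDP control also argues against rupture by protein binding alone or by something carried over from purification, and three preparations make a single bad batch implausible. GTP binds some magnesium, but that should, if anything, weaken the ion's effect on cardiolipin.

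The dye deserves slightly more thought, because excited Alexa 488 can generate reactive oxygen beside unsaturated lipids. Identically imaged controls show that illumination alone is insufficient. They do not strictly exclude light helping to break a tube that Drp1 has already constricted, since GDP may not support the same constriction. With only a trace of a headgroup dye this seems a small risk, and the same flow cells can settle it at no cost. Tension and surface attachment probably assist cutting too, but they are ordinary features of a tube assay and mainly limit extrapolation to mitochondria.

She should conclude that her Drp1 severs these tubes in a GTP-dependent manner under her conditions, and go on to measure the fraction cut and the time to cutting with the present setup. During the next run, she should leave a distant field unilluminated after protein addition and take a single image at the end. Comparable cutting there would dispose of the remaining concern about light, whereas much less would call for lower exposure. No new lipids or equipment are needed.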